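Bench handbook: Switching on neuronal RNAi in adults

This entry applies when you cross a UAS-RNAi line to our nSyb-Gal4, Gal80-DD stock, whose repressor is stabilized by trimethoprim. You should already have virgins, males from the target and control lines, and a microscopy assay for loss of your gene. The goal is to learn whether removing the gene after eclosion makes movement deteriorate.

1. Rear through pupation at 18°C on 1 mM trimethoprim, because at 25°C the drug lets enough RNAi through to injure developing neurons.
2. Transfer freshly eclosed flies to plain food at 25°C, which lifts repression.
3. Compare climbing with controls on day 1, since weakness this early points to developmental leak.
4. Run your microscopy assay on larvae, day-1 adults and older adults, because blank reporters and good eclosion can conceal damage.
5. Pilot every new line, as validation is sparse and slight leak can remain.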